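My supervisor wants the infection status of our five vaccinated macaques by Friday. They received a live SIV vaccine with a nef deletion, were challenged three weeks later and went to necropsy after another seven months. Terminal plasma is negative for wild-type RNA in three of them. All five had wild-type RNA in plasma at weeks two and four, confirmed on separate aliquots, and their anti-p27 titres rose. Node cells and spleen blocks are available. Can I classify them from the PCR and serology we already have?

Classify all five as overtly superinfected, using the data you have. Each had confirmed challenge-virus viraemia at two early time points, and the antibody rise corroborates it.

Extra work is needed when a challenged vaccinee reaches a late necropsy without challenge virus ever having been detected. Such an animal might have resisted infection, or might have contained it unnoticed. Lymph node T cell responses to challenge-only Nef peptides and tissue staining for wild-type Nef then help to expose the hidden cases. Your early bleeds leave no animal in that position. A positive Nef assay would repeat what you know, and a negative one could not overturn documented viraemia.

For Friday, tabulate each animal's wild-type RNA by week, with its anti-p27 titres before and after challenge. Include the detection limit and the usual controls showing that the PCR distinguishes challenge virus from vaccine. Describe the three with negative terminal plasma as superinfected, with plasma virus later falling below detection. The stored cells and blocks can be saved for other questions.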